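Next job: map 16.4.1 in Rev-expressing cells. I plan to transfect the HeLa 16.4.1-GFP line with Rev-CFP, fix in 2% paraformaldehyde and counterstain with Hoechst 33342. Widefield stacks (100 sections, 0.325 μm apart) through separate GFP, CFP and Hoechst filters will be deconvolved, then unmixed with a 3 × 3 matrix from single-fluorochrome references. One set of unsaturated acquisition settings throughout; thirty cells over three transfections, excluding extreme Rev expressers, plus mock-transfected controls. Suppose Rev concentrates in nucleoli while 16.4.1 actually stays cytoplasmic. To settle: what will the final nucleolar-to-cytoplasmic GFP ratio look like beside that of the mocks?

Your Rev cells have a bright nucleolar CFP source that the mocks lack, so any CFP left in the GFP channel would not cancel in the comparison. The raw images may well show false nucleolar GFP. However, fluorescence adds linearly below saturation, and single-fluorochrome references taken at the same settings measure exactly this leakage. What survives unmixing is the error in the coefficient. As a rough illustration, if nucleolar CFP is three times as bright as cytoplasmic GFP and leakage is 10%, the raw ratio gains 0.3, but a coefficient accurate to 5% leaves only about 0.015, in either direction. Mimicking nucleolar enrichment would take a badly wrong matrix or an enormous brightness imbalance, and you are excluding extreme expressers. Fix and mount the references like the samples so that their spectra match.

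Deconvolving first could also matter, because a nonlinear algorithm can restore channels slightly differently and disturb their proportions. Nucleoli are micrometre-scale objects, though, so this should mainly produce small edge residuals. Your stacks span about 32 μm, enough to capture the cell and much of its blur. Remaining cytoplasmic haze will lift the nucleolar reading above zero, but similarly in both groups, since the GFP distribution is the same. A Rev-CFP-only sample passed through the whole pipeline would show the size of any processing residual.

Expect the final nucleolar-to-cytoplasmic GFP ratio to be low, well below one, and essentially the same as in the mocks. Nucleoli will be bright in unmixed CFP and dark in unmixed GFP, correctly showing that 16.4.1 has stayed cytoplasmic.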